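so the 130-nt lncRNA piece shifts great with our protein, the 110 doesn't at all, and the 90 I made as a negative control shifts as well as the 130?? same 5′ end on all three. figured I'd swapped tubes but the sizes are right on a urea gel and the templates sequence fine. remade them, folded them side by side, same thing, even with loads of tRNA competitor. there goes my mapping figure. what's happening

Your 110 is probably misfolding. A native fold can be lost at one length and return at a shorter one. The simplest reading is that the binding site lies within the first 90 nt, and something in 91 to 110 pairs with it or rearranges it. In the 130, the last 20 nt give that stretch a better partner, leaving the site free. A stable alternative fold would reproduce in every prep.

The next candidate is that the 110 dimerises through its exposed 3′ end, burying the site. Less likely, cutting at 90 creates a binding fold that the 130 doesn't have.

Run all three without protein on a native gel in your binding conditions. A slow 110 band that grows with RNA concentration means a dimer, while odd mobility at every concentration suggests a different fold, though normal mobility won't exclude one. Include samples refolded dilute: 95 °C for two minutes without magnesium, then ice, then 20 minutes at 37 °C in binding buffer. Try slow cooling too. Either may clear a trapped fold, and snap cooling usually helps with dimers.

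The most telling experiment is to anneal the 110 with about a fivefold excess of a DNA oligo complementary to 91 to 110, with a scrambled oligo as the control. If binding returns, that stretch is masking the site. Compare predicted folds to find the pairing, then break it with two or three substitutions in the tail. If that's inconclusive, use SHAPE or DMS on all three, or compare 1D imino NMR spectra, where peaks absent from the 130 suggest new pairing. Also check that cold 90 competes off labelled 130, as it should if they bind the same surface on the protein.

Your figure is probably salvageable, with the 90 as your shortest binder so far. Predicted helix boundaries can mislead, so trim it in 10 nt steps from each end, separately and together, and compare affinities by titration. Keep going past a failure, since the next cut may remove a stranded half of a stem. If you need an exact boundary, finish in single nucleotide steps, as one or two residues can sometimes decide the fold. Once you've located the site, mutate it in the 130, which confirms the mapping and gives you your negative control.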